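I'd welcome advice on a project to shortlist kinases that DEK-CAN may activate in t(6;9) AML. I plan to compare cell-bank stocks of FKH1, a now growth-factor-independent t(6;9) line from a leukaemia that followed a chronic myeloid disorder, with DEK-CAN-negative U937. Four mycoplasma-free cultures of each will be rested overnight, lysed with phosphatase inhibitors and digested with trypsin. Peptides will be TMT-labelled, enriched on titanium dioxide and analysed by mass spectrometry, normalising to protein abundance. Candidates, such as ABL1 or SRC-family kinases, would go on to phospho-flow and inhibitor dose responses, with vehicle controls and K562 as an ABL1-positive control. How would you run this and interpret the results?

The comparison will identify signalling that distinguishes FKH1 from U937, so attribution depends on what else separates them. DEK-CAN (DEK-NUP214) has no kinase domain, and t(6;9) leukaemias commonly carry cooperating signalling mutations. A preceding chronic myeloid disorder and growth-factor independence both point towards a separately activated kinase. An ABL1 fusion such as ETV6-ABL1 fits particularly well, since it can cause CML-like disease without a Philadelphia chromosome and escape routine karyotyping.

Such a lesion would be large enough to dominate the result. A constitutive tyrosine kinase drives many substrates, persists through overnight resting and survives normalisation to protein abundance. An ABL1 fusion would produce phosphorylated CRKL and STAT5, probably SRC-family activity, and imatinib sensitivity resembling K562. Every planned validation would then succeed without implicating DEK-CAN.

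U937 adds a second problem, because it has its own drivers, including PICALM-MLLT10, and a different differentiation state. These differences could readily generate many apparent hits, which a matched comparison would remove.

The likeliest outcome is a real kinase signature, plausibly ABL1-centred, arising from a cooperating lesion in FKH1. Before TMT work, authenticate the stock and run fusion RNA sequencing and a myeloid mutation panel, specifically examining ETV6-ABL1, other ABL1 fusions, FLT3, JAK2 and RAS. A negative BCR-ABL1 test is insufficient. Then make the main comparison inducible DEK-CAN versus empty vector in one background, complemented by DEK-CAN depletion and rescue in FKH1, sampled before differentiation or death. Add phosphotyrosine enrichment, since titanium dioxide yields mostly phosphoserine and phosphothreonine peptides. Shortlist kinases whose activity follows DEK-CAN, and confirm them in primary t(6;9) samples of known FLT3 status. Hits from the original comparison alone should be described only as FKH1-associated.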